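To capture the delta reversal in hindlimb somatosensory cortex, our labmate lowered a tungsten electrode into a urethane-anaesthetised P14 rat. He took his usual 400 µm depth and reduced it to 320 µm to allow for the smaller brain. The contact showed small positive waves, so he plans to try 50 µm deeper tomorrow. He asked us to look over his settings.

At P14, the reversal lies about half a millimetre below his tip. Layer thickness is already adult-like, but immature middle-layer synaptic currents leave a layer VI generator dominant. Delta consequently reverses gradually around 750–900 µm, in layers IV–V, and is most negative in VI. The 400 µm reversal and layer V peak belong to adults, and scaling increased his error. He should aim near 850 µm, then refine that with linear-probe recordings in several pups, locating the broad 0.5–3 Hz power minimum with opposite polarities on either side.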